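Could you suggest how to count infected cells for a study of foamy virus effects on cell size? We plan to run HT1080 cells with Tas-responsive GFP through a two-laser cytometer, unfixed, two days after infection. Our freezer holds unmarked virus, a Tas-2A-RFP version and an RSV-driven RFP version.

Ask what each signal needs besides infection, because anything failing that extra demand gets scored as negative. Yeast growth tests overlook weak phosphate transporters in this way, probably because growth requires enough transport to feed the whole cell.

Your GFP and the linked RFP both require Tas expression. Either would put cells with silent or defective genomes in your uninfected group.

Use the RSV version, whose marker is independent of Tas. Expect only about 10% of its red cells to be green, so a Tas-dependent count runs roughly tenfold low. Pilot at low multiplicity, and if 1% are red, collect 400,000 cells to get about 400 double positives. Count infection by RFP, and compare size separately in unmarked, red-only and double-positive cells.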